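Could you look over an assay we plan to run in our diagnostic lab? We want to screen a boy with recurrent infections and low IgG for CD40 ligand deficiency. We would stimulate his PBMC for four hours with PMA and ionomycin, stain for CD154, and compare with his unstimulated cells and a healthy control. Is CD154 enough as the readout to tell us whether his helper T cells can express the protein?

Yes, it is. Reading CD154 alone becomes a problem when it is taken as proof of sensitisation to an antigen. In thawed PBMC given CFP-10/ESAT-6 overnight, more than half of South African adolescents who later convert their tuberculosis blood test already show a signal above background. Other labs' experience is mixed, so that use calls for cytokine-based scoring until CD154 has been checked in local test-negative and test-positive donors.

Your stimulus is PMA and ionomycin, which bypasses antigen recognition. You are asking whether the protein can be expressed, and CD154 is that protein.

1. Process the patient and control together, each with stimulated and unstimulated tubes.
2. Gate on CD3-positive, CD8-negative cells, because PMA lowers surface CD4.
3. Confirm that stimulation worked with your usual activation control, such as CD69.
4. Compare the percentage and brightness of CD154-positive cells with the control's.

Some variants produce a protein that stains but does not work, so strong clinical suspicion warrants sequencing regardless. Run the screen as planned, and refer absent or reduced expression for *CD40LG* testing.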